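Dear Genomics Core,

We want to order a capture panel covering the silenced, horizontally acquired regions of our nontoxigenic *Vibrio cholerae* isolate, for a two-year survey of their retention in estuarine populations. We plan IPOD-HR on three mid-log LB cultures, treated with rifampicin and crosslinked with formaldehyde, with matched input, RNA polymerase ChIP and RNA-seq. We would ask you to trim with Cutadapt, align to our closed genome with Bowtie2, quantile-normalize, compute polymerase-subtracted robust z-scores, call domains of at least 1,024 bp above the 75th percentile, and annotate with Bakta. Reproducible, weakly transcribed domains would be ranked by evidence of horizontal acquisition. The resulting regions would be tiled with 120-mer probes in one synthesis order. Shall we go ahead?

Anything omitted from this one synthesis order will be invisible for two years, so I am mainly thinking about missed regions. Aligning to your own closed genome avoids losing strain-specific islands. Matched input should handle copy-number differences along and between the two chromosomes, while rifampicin and polymerase subtraction help separate silencing from transcription. LB is unlike an estuary, but it is a defensible condition for defining loci whose retention you will track as DNA.

My larger concern is what IPOD-HR physically measures. It recovers crosslinked protein-DNA complexes from a phenol-chloroform interphase. It was developed in E. coli, where DNA coated with the silencer H-NS collects there and produces broad positive signals. That depends on the bound protein's crosslinking and surface chemistry as well as its presence. V. cholerae also silences acquired DNA with H-NS, but its protein differs substantially in sequence, and I cannot assume its complexes partition the same way. If they are lost from the interphase, heavily coated regions could score near zero or even strongly negative.

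Calling only domains above the 75th percentile would then discard the very regions you want. The pipeline would still return a plausible list, because there is always an upper quartile, and all three cultures would share the bias. RNA-seq and evidence of horizontal acquisition would not rescue the omissions, since you apply them only to domains already called.

I would hold the order for two precautions. First, inspect signed scores, before and after polymerase subtraction, across independently identified AT-rich, weakly transcribed islands, admitting broad negative domains as candidates. Second, run H-NS ChIP-seq on this isolate under the same conditions, and include bound, silent, acquired regions whatever their IPOD-HR score. I am only moderately sure the extraction will misbehave, but confident that the risk justifies checking before synthesis.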